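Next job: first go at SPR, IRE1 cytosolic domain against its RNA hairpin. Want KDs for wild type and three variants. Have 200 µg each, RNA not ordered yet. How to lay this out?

Put biotinylated RNA on a streptavidin chip and flow the four proteins over it. IRE1 cuts its hairpin, so order it HPLC-purified with a 5′ biotin, a spacer and 2′-fluoro at the cleavage-site guanosine. Add a loop mutant as a specificity control.

Heat and snap-cool the RNA, then capture 20 to 50 RU, leaving a blank reference. Use RNase-free HEPES with 150 mM NaCl, 2 mM MgCl2, 0.5 mM TCEP and 0.05% Tween 20.

Start with wild type, in threefold steps from about 10 nM to 3 µM, regenerating with 1 M NaCl if needed. Each series costs roughly 35 µg. Match phosphorylation states and report apparent KDs, since binding depends on dimerisation. If curves are too complex to fit, switch to fluorescence anisotropy.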